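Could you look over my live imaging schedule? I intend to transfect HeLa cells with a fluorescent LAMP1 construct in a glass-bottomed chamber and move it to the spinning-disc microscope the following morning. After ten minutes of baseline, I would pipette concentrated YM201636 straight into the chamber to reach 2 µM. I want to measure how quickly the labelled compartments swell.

Change how you deliver the drug, because your chamber will still contain the transfection mix. YM201636 tends to come out of solution in the presence of transfection reagents, according to informal bench observation, and an overnight wait is no guarantee against it. You could still film swelling after losing most of the drug, since a twentieth of your dose, 100 nM, has a mild effect on HeLa cells over four hours. Your rate would then belong to an unknown concentration.

1. Before mounting the chamber, wash it at least three times with warm complete medium. This procedure works for transfected HeLa cells. Wash the vehicle chamber in the same way.
2. Prepare 2 µM drug in warm, fresh medium that has never touched transfection reagent.
3. Record the baseline, then exchange the chamber's contents for the drug medium and call that time zero.
4. Include transmitted-light images, comparing with the transfected vehicle chamber so that you do not mistake reagent particles for drug.

Review those images first, and fit swelling rates from chambers free of drug precipitate.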